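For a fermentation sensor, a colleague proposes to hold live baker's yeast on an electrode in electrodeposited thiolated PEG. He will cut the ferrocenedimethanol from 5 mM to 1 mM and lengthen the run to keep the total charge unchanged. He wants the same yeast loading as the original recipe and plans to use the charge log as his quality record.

The charge log cannot certify yeast loading. With live E. coli, 1 mM mediator traps far fewer cells than 5 mM at equal charge in runs of up to two minutes. Yeast can be trapped at 5 mM, but whether low concentrations fail with them is unknown.

He should deposit his yeast at both concentrations to equal charge, with the same delay after loading. He should then rinse and compare thickness and cell signal by confocal microscopy. If both match, he can keep 1 mM. If it is much worse, he should add mediator instead of time.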